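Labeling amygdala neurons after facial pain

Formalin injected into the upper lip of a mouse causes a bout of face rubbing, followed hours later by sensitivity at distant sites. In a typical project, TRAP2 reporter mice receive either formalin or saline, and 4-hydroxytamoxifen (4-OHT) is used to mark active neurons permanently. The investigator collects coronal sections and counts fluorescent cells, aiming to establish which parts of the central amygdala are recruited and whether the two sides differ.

The most consequential choice is the delay before 4-OHT, which should be set for contrast with saline. Dosing at one hour matches peak Fos, but restraint and puncture also activate the central amygdala. The CreER they induce lingers, and the cells it labels cannot afterward be distinguished from formalin responders. This contribution is still appreciable at two hours and has largely faded by five, whereas formalin-driven activity persists.

1. Habituate the animals for five days. House them singly from three days before labeling through one day after. Avoid general anesthesia during labeling, since it activates central amygdala neurons.
2. In a new setup, first run formalin and saline at delays of two and five hours, plus a group given only 4-OHT. Select the delay that brings saline close to this baseline while leaving formalin high, even at the expense of total yield.
3. Prepare fresh 4-OHT at 5 mg/mL in saline containing 5% DMSO and 5% Tween-80. Oil vehicles release the drug differently and require their own timing check.
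4. Unless the pilot indicates otherwise, give 50 mg/kg intraperitoneally five hours after the lip injection. A mouse injected at 10:00 is dosed at 15:00.
5. Once the reporter has accumulated, count each subdivision and hemisphere separately at matched rostrocaudal levels. Expect the strongest labeling in the right capsular division.
6. Confirm that treatment does not alter labeling in primary visual cortex. Then divide each animal's labeled-cell density in the target by its density in that cortex.
7. Test whether this ratio is higher after formalin than after saline, with the mouse as the replicate.

Five hours rests on limited evidence and may not be optimal, which is why the pilot matters. It also favors neurons active during the transition to sensitization. A shorter delay is appropriate when the acute response is the target or the stimulus produces no sustained activity.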